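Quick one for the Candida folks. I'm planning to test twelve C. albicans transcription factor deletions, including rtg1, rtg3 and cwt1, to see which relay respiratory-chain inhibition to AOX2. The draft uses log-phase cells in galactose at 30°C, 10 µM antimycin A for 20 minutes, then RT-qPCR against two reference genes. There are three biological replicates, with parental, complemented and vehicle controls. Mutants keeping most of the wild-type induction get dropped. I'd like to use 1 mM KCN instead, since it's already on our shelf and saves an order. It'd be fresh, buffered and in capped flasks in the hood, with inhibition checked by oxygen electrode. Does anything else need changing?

Antimycin blocks complex III and cyanide blocks complex IV. Both shut down the cytochrome pathway while sparing the alternative oxidase, so KCN should induce AOX2. Fresh, buffered solution and capped flasks address the loss of HCN, and the electrode will show whether respiration is inhibited. Twenty minutes in aerated log-phase cultures should also limit secondary growth effects.

But does the same respiratory block mean the same signal? Antimycin is fairly selective and promotes superoxide production at complex III. Cyanide at 1 mM also binds other metalloproteins, including catalase, copper-zinc superoxide dismutase and flavohaemoglobin, and the cell may respond to it as a toxic compound in its own right. Since AOX2 is the means of breathing in cyanide, an additional route to its induction is plausible. Cwt1's connection with nitrosative stress makes that possibility particularly relevant to this panel.

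What would such a route do to the screen? A mutant lacking a true relay for respiratory inhibition, perhaps rtg1 or rtg3, could retain most of its induction through the cyanide-responsive input. Your rule would then discard it. Conversely, a factor needed only for the response to cyanide itself could be retained as a respiratory relay. I cannot say that either will happen, but the results would give no warning if they did.

Would the controls expose the problem? Complementation ties a phenotype to the deleted gene, the reference genes support normalisation, and the vehicle sets the baseline. None distinguishes which signal reached the promoter, and neither does oxygen consumption. Strong induction in the parent would look reassuring under either explanation.

Comparing the two inhibitors would settle whether they are interchangeable, but that requires buying antimycin anyway. One order is a small cost beside twelve mutants, their complemented strains and an elimination step you are unlikely to revisit.

Order the antimycin A and run the draft at 10 µM as planned, without using KCN to decide which mutants to drop.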